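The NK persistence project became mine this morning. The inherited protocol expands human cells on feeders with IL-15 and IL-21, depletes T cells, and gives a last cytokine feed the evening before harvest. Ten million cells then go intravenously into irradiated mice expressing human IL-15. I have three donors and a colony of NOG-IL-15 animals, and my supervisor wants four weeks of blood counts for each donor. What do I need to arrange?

That final evening feed stands out. It sends activated cells into irradiated hosts, where they can cause sharp weight loss over the next 24–48 hours. One troublesome donor could cost me most of a group. Depleting T cells guards against later graft-versus-host disease, so I cannot count on it here.

I will replace the feed with a rest. Two days before injection, all three cultures get washed and moved into medium lacking every cytokine, IL-15 included. Although NK cells depend on cytokines, this short gap need not cost engraftment. I will use first-cycle cultures, expand more than I need, and check viable counts and a fall in CD69 at harvest.

These mice also need gentle conditioning, so I will start at 0.9 Gy, four days before transfer.

The approach has little evidence behind it and has not worked uniformly across labs. My first job is a small run of each donor with irradiation-only controls, weighed from before irradiation and daily after injection. If cell recipients alone decline, I will lengthen the rest towards four days while monitoring viability.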